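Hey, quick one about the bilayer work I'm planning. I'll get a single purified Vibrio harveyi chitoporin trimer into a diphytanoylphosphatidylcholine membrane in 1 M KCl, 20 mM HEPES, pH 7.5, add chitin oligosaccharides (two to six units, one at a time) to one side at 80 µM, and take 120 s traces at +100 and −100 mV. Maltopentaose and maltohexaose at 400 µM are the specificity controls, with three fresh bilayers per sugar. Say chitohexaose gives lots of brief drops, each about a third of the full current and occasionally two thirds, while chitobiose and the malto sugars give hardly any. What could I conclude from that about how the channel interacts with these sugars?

A trimer has three parallel pores, so losing a third of the current corresponds to one pore being obstructed, and losing two thirds to two being obstructed at once. Frequent single steps with occasional double steps are what brief, partial occupancy should produce.

Porin subunits can also close under voltage, giving steps of the same size. To explain this result, however, gating would have to be frequent with chitohexaose yet nearly absent with chitobiose and the malto sugars at the same voltages, across fresh bilayers. Those quiet traces already show that background gating is low. Voltage closures also tend to be long-lived, unlike these brief drops.

A quiet trace has its own ambiguity, because a small sugar could pass too quickly for the amplifier to resolve, or obstruct too little current. That is quite plausible for chitobiose. It limits claims about transport, but leaves the contrast in resolvable blocking intact.

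The supported conclusion is that chitohexaose binds reversibly and blocks individual pores of the trimer, most likely by occupying the lumen. The interaction depends on chain length, given the chitobiose result, and on sugar structure, since maltohexaose has the same number of units yet does little at five times the concentration. Event frequencies and durations can provide apparent on and off rates. The traces alone would not establish that chitohexaose exits on the far side, or that the other sugars cannot permeate; those claims would need a transport assay such as liposome swelling.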